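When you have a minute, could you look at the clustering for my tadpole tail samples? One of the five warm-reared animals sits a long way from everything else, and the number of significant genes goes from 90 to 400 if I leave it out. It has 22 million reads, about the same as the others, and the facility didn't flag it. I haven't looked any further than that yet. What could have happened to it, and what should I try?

My best bet is a different developmental stage, since warmth speeds development and tail expression changes sharply towards metamorphosis. A normal read count doesn't exclude a poor library, though. Check these in order:

1. Compare staging records and thyroid hormone response genes such as thrb, klf9 and mmp11. High expression suggests a more advanced animal, so consider stage as a covariate.
2. Compare mapping rate, rRNA content, duplication and gene body coverage. If these are poor, re-prep from intact RNA or exclude it.
3. Inspect its most distinctive genes. Shifted muscle and skin markers suggest a different cut, while immune genes suggest injury or infection.

Gaining significant genes doesn't itself justify exclusion. If you find no independent fault, keep it, use edgeR's robust options and report both analyses. Next time, match stages and cut at a fixed landmark.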